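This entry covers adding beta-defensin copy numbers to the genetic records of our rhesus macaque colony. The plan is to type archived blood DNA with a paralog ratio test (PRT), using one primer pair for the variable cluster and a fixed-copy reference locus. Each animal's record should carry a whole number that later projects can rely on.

1. Obtain exact counts by multiplex ligation-dependent probe amplification (MLPA), with probes validated for macaques. A PRT sees only copies that amplify, so a variant under a primer can hide a whole copy. This happens with one human beta-defensin PRT in Europeans, and macaque primers cannot be presumed exempt.
2. Do not treat matching duplicates or good confidence scores as confirmation. Every repeat would miss the same copy.
3. Record unconfirmed calls in the form "4 detected, 5 not excluded". Never add a copy without evidence, since the call may be right.
4. Before adopting the PRT for routine use, retype about 50 confidently called animals by MLPA, including high counts, where undercounting is likelier. Put known-copy references in both assays and repeat mismatches to exclude handling errors.
5. If any animals repeatedly read lower by PRT, use multi-marker calls for the whole colony.
6. If none do, up to about 6% of calls could still be low. Keep the PRT if the colony's projects can tolerate that, and continue recording copies detected.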